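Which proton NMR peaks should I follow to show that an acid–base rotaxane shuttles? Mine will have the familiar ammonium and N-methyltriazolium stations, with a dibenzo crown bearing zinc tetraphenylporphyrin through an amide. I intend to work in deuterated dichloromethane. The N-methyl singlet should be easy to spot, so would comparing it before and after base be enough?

**Accepted answer:** The porphyrin on your ring is the detail that matters. With that substituent, deprotonation sends the methyl downfield, by something like 0.6 ppm. Ordinary shuttles send it upfield, so comparing yours with the familiar pattern would make successful switching look like failure.

Base your argument on three other resonances, which chiefly sense charge and hydrogen bonding to the crown:

- The triazolium C–H shifts downfield by around 1.5 ppm.
- The CH₂ adjoining the triazolium shifts downfield by around 0.7 ppm.
- The CH₂ groups on both sides of the ammonium shift upfield by around 1.2 ppm.

The porphyrin leaves this pattern intact. Ring position is inferred from it, without a cross-check by another technique so far.

Add a third spectrum after reprotonation, and see whether those peaks come approximately home. If they conflict or stay displaced, you have not yet shown reversible switching. If they move together and return, report a working shuttle, and list the downfield methyl as expected for this crown without offering it as proof of a folded shape.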